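What does an enzyme's refusal to cut prove? One used on heparin fragments is blocked by a sulfate on the end sugar, so uncut fragments get assigned that sulfate. Yet many resist without it, some probably because the enzyme also favours a sulfated neighbour. Probing the position directly avoids the mistake.

Whenever a response has several prerequisites, its absence cannot be blamed on a chosen one.

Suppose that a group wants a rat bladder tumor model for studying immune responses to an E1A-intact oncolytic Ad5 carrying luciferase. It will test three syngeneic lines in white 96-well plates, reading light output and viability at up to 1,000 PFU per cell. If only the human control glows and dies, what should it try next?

Light, like cleavage, has several prerequisites, and blaming entry is like blaming the sulfate. The virus might get in and halt before making detectable luciferase. Buying new lines could then mean abandoning three serviceable ones.

Mouse tumor cells can lack reporter signal and killing while expressing E1A, raising MHC I and CD80, and responding in vivo. Whether these rat cells do likewise is open, so the next experiment is an E1A blot on the same lines at 24 and 48 hours, with an immediately washed sample for comparison. Any line making new E1A should proceed to immune testing. Replace only those still negative at 1,000 PFU per cell when the human control is positive.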